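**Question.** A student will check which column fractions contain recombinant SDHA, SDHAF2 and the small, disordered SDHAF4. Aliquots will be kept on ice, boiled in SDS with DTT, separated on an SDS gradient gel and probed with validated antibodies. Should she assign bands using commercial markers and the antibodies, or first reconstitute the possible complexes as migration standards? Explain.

**Model answer.** Identifying members of a mixture by mobility is risky when several forms travel at one rate and pass for the expected one. On native gels, an SDHAF4 oligomer can accompany SDHA–SDHAF2 at 100 kDa and imitate the ternary complex, which may itself run near 150 kDa. Those positions differ among laboratories and need local checking in native work.

This ambiguity depends on assemblies surviving electrophoresis. Boiling in SDS with reductant dissociates the complexes and collapses the SDHAF4 ladder, so reconstituted standards would merely fall apart into the same subunits.

She should use the commercial markers, find each protein near its monomer size with its antibody, and record which fractions contain it.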